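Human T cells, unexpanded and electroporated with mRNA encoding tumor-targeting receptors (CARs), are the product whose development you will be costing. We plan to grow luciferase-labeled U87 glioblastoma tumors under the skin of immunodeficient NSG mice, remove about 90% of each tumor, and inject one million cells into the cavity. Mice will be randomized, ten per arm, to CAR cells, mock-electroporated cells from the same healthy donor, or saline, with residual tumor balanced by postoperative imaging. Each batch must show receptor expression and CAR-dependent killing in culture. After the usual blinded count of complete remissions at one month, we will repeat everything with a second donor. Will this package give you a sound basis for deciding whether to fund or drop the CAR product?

The decision would rest on the difference in remissions between CAR and mock cells, so I need to know what else could move that number. Surgery can cure some mice outright, but balanced residual tumor and the saline arm account for that. Electroporation stresses T cells, but the mock cells share that stress, and your killing assay shows that each batch still functions.

The T cells themselves are more troublesome, because they keep their native receptors. Your donors are unrelated to U87, and roughly one to ten percent of a person's T cells recognize a given set of foreign HLA molecules. A million cells could therefore put ten thousand or more tumor-reactive cells directly beside a small remnant, in a mouse that cannot reject them. The CAR mRNA and its protein fade within about a week, whereas those alloreactive cells can multiply for the whole month. For most of the experiment, your two cell arms are effectively carrying the same treatment.

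Both arms could thus reach remission by the time you count, even if the CAR worked well early on. Eight remissions against six, for example, would be indistinguishable with ten mice per arm. Alternatively, foreign HLA recognition could finish what the CAR started, suggesting a durability that a patient's own cells would lack. The mock arm would reveal background killing but could not recover the hidden CAR effect. A short culture assay would probably miss this slower response, and a second donor would be mismatched too.

As it stands, then, I would not fund or drop the product on this package. I am sure the alloreactive cells will be present, and think there is a substantial risk that they distort the count. Please use U87 lacking HLA class I and II, checking first that it still engrafts and survives mock cells, and make tumor burden imaged repeatedly over the first ten days a primary comparison alongside remission. Those results I could cost against.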